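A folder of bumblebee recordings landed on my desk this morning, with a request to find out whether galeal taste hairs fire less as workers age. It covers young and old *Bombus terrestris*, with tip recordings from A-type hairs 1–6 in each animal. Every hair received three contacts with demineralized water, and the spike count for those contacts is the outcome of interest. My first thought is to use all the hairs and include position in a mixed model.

Do I need to drop hairs 4–6? I would for a sugar threshold, because their stronger water firing is inseparable from sugar spikes and fades as solute is added, defeating both blank subtraction and an additive position term. Here, though, water is the only stimulus. Nothing is suppressing that firing, and it is the very response I have been asked to compare.

I will keep all six hairs and fit `spikes ~ age + position + (1|bee) + (1|bee:hair)`, with position as a factor. After checking residuals, I will report the age difference with its confidence interval.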